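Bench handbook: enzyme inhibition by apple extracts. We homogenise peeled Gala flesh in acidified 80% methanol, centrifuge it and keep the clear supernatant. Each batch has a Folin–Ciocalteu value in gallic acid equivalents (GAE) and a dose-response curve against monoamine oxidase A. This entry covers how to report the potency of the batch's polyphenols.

These curves arise from a mixture: thaumatin-like protein survives extraction, and the protein fraction also inhibits this enzyme.

1. Run extract from 20–35 mg of flesh on reducing 15% SDS-PAGE, because clear supernatants can hold protein. Look for a Coomassie band near 33 kDa. Evidence covers only one cultivar, so check yours.
2. Separate by non-denaturing gel filtration, collecting beyond one column volume because polyphenols stick.
3. Confirm that the polyphenol pools lack the band, and remeasure GAE.
4. Assay crude extract, protein and pools against matched blanks, since crude activity can overcredit polyphenols.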